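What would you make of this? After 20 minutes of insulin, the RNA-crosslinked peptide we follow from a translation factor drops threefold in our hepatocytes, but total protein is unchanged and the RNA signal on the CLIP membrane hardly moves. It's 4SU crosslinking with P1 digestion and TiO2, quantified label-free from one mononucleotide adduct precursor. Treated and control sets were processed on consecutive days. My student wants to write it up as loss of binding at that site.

I wouldn't call it loss of binding yet. More likely, you're recovering less of that one precursor.

- Treatment is confounded with day, and P1 digestion or TiO2 recovery could differ threefold. Check unrelated crosslinks and look for a compensating rise in longer adducts. Quantify both the monophosphate (+306.025 Da) and diphosphate (+385.992 Da) mononucleotide adducts, since the latter can dominate even after P1.
- Insulin may induce phosphorylation on or beside the peptide, changing its mass or cleavage. Search existing files for crosslinked forms with one or two additions of 79.966 Da, allowing missed cleavages. An extra phosphate could be on the nucleotide, so locate it using fragment ions.
- Local contact loss remains possible, since other sites could sustain the CLIP signal.

Repeat with at least three replicates processed together, adding a standard before enrichment. Treat half of each sample with lambda phosphatase, which largely spares nucleotides, removing the enzyme before P1. Rescue implicates protein phosphorylation, while a persistent drop across all forms, with other sites steady, supports an altered contact.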